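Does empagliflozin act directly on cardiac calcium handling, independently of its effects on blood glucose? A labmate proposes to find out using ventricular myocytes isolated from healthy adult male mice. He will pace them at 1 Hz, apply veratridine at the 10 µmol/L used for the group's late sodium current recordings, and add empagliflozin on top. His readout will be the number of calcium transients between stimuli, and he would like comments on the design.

He should start with 20 nmol/L veratridine. These cells develop unpaced transients within minutes at that concentration, whereas higher doses appear to produce irreversible calcium overload. His present plan risks a false negative for empagliflozin.

Why would so little be enough? Possibly an intact cell amplifies a small late sodium current by staying depolarized longer and gaining sodium with each beat. Alternatively, isolation, dye or illumination may leave it close to spontaneous release. The choice of dose doesn't depend on which is right, because it rests on how his cells respond.

If he wants to keep 10 µmol/L, he should first compare it with 20 nmol/L and vehicle in a few separate cells from the same isolations, counting events and hypercontracted cells over the whole protocol.

With a dose that preserves cells and sustains events above vehicle, he should record initially regular cells at baseline, in veratridine, with empagliflozin added, and in veratridine alone again. I recommend proceeding with treatments longer than two minutes, imaging at 20 Hz and counting over each final 50 seconds.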